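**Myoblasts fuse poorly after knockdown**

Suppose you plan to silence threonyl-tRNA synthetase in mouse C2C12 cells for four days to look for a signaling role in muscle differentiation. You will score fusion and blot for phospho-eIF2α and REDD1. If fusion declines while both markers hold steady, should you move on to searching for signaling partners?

**What to suspect.** Reduced translation remains a candidate. Sustained glutaminyl-tRNA synthetase knockdown costs U2OS cells about 70% of their synthesis without disturbing either marker, conceivably because uncharged tRNA stays below the level that activates GCN2 while REDD1 degradation adjusts. Allow for the chance that myoblasts do something similar.

**What to check first.** On the day you score fusion, label silenced and non-targeting cultures for two hours with [³⁵S]methionine/cysteine, with nutrients and serum replete. Define background using wells that receive 100 µM cycloheximide 30 minutes ahead. Divide acid-insoluble counts by protein content, remove the background, and compare the cultures. Do this even if the depletion looks just like that of another, harmless knockdown.

**What to do if counts are low.** Try slowing translation in control myoblasts by a similar amount for the entire four days. You can titrate cycloheximide, changing drug and medium every day, and verify the outcome with lactimidomycin.

**When to proceed.** Begin the partner search if synthesis is intact or matched inhibition fails to reproduce the fusion defect. If the drugs reproduce it, postpone the search.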